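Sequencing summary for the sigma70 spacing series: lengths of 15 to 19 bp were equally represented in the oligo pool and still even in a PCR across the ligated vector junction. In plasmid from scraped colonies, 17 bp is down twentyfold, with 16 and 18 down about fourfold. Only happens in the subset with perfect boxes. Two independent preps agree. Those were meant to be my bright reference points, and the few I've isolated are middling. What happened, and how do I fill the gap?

Most likely, your strongest promoters were selected against in the cells. Perfect boxes with 17 bp spacing are optimal for sigma70, with 16 and 18 next best, which matches your depletion pattern. The even ligation puts the loss after cloning, and two preps make chance unlikely. Heavy reporter expression can slow or kill cells, possibly through the RNA itself, and transcription running into the origin can destabilize the plasmid.

Your middling isolates therefore probably survived because they are weaker, and picking more won't recover lethal variants. If your spacers vary, compare isolates with the input pool for excess TG or TGTG ending one base before the −10 box. With perfect boxes, these can dampen output, probably by holding polymerase so tightly that escape is slow. Sequence several whole plasmids, looking for changes in the promoter, RBS, reporter and origin, including insertion elements. Retransform them into fresh cells too, since restored brightness with poor growth suggests a host mutation.

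To fill the gap, I'd build the perfect-box 16, 17 and 18 bp variants individually in a low-copy pSC101 backbone, with strong terminators flanking the cassette. Make a weaker-RBS version alongside, but don't count on it. If that improves growth, protein burden is the problem, while no improvement points to transcription or the transcript. Recover and plate at 30 °C, allow up to two days, and pick small, late colonies as well as large ones. Check any original plates you still have under blue light for tiny bright colonies. Keep cultures short, freeze stocks early, and sequence the cultures you actually measure.

If they remain unstable, repress transcription until measurement, integrate a single copy into the chromosome, or use a characterized strong promoter such as J23100 as your bright reference. References must share the series' backbone, RBS and growth conditions, so ideally move the whole pool, or bridge the two setups with several shared variants.

No rescue is guaranteed, so check that colony yield and spacer composition approach those of matched 15 bp and promoterless controls. Until then, your brightest value is only a lower bound on the maximum. Treat the existing 16 and 18 bp measurements cautiously too, as their survivors may be biased toward dim variants.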